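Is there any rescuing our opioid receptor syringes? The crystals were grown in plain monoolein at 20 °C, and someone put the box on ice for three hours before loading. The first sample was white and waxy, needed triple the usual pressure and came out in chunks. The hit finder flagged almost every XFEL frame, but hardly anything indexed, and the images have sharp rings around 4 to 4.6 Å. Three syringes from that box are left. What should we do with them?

Possibly. The monoolein has frozen into its lamellar crystalline phase, whose rings caused the false hits. The lipid is recoverable, but the crystals may not be, so try one syringe first.

- Warm it, sealed, to about 25 °C for 30 to 60 minutes. If it stays white, try a few minutes at 30 °C, then return to 20 °C.
- Remix gently and check that the lipid is clear and dark under crossed polarisers. If it is milky but dark, add a little monoolein, or 7.9 MAG for vacuum injection.
- Test with the beam attenuated to protect the detector, judging by indexing rate and resolution.

If it diffracts, treat the other two likewise. If the rings vanish but spots don't return, switch to an unchilled or fresh batch.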